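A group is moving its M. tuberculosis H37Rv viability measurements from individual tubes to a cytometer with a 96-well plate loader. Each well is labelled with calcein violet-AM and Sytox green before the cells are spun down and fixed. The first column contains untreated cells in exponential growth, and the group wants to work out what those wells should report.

Active, intact cells trap calcein, while damaged cells admit Sytox. The calcein-only fraction is therefore H × L × R × G, the successive fractions that are healthy, load dye, retain their pattern through fixation and fall inside the live gate.

Loading and retention are nearly complete, so discounting them underestimates the baseline. Bring G near one by drawing the Sytox boundary around the stained live cluster, including its green background. The reading then approaches H, about 90–95%, with 0–5% Sytox-only. This range has single-laboratory support, so verify it in your untreated wells.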